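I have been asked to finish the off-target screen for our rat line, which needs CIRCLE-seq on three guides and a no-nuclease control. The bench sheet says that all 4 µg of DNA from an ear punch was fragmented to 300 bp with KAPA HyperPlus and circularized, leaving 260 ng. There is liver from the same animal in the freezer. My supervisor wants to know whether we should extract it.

Four reactions at 250 ng each require 1,000 ng of circles, so I am 740 ng short. Is the preparation wasting DNA, or did we simply start with too little?

I would suspect waste if the DNA had been sonicated and hardly any circles had survived. Sonication can give the right fragment size with very poor recovery, possibly because damaged ends ligate badly. In that case I would try enzymatic fragmentation before using more tissue. But HyperPlus is already enzymatic, and 260 ng divided by 4,000 ng is 6.5%, comfortably above the 1% implied by the standard protocol. Nothing here needs fixing. We put in enough for one reaction and got enough for one.

I will extract the liver. The extra input is 740 ng divided by 0.065, or about 11.4 µg, and I will process 14 µg to leave a margin. I will elute in EDTA-free buffer as usual, check the digestion time on the new extract, and measure the circles before setting up the four reactions.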